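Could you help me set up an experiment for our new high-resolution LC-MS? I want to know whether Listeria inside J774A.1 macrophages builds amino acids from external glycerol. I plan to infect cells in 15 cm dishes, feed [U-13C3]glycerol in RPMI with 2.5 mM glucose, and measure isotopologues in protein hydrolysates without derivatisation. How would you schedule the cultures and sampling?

Change the labelling medium before you book the instrument. With 2.5 mM glucose present, this infection yields no glycerol label in host or bacterial amino acids, even though the bacteria can use glycerol. Little tracer reaches protein, and changing the detector does not put more there.

Give the macrophages three days of growth with glucose. Immediately before adding bacteria, move them into glucose-free RPMI containing 20 mM [U-13C3]glycerol. Use no glucose in later washes or medium changes, and harvest at six hours. Hydrolyse host and bacterial protein separately, and run unlabelled material to establish natural abundance.

This schedule produces clear labelling. Expect around 10% 13C excess in bacterial alanine, well above the host value. That expectation comes from practical use of the recipe, without a matched glucose-containing arm behind it.

Follow viability in a spare infected dish, because going without glucose harms these cells and six hours has not been established as safe. Write up your measurements as glycerol use in glucose-deprived macrophages.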